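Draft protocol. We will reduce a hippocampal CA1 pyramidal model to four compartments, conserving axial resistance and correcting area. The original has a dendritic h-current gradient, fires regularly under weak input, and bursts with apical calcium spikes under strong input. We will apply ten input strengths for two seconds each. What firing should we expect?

Comments. This reduction brings two interacting spike zones closer. That can remove a firing mode despite correct area, probably by changing their coupling. Shortened Purkinje models lose tonic firing, while neocortical pyramidal models can lose bursting. For your soma and apical zone, suspect missing bursts, which would make strong input look less effective than it is. This is unconfirmed for CA1, as is the repair, which comes from a Purkinje model.

1. Run the full model at all ten strengths as a reference.
2. Restore distance with one long, thin, active compartment between the soma and the collapsed dendrites, instead of adding load.
3. Sweep its length at your axial resistivity, updating the area correction. Go both ways, since excessive length may also remove bursts.
4. Accept only a length that reproduces both regular firing and bursting.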